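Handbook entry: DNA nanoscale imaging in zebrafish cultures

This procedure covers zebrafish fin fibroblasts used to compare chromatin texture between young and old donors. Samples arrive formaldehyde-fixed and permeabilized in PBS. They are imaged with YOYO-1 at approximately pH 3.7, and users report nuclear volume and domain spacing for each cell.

1. Treat with RNase, stain with about 12 nM YOYO-1 for 45–60 minutes, and wash. Shorter staining may miss the nuclear center.
2. Take confocal stacks in PBS to provide a baseline. Include cells pulsed with EdU for about 12 minutes and labeled in another color.
3. **Never apply acidic solution directly.** Even in salt-free water, fixed nuclei can lose around 40% of their volume within minutes, and localization quality suffers.
4. Seal in newly mixed PBS with glucose oxidase (0.5 mg/ml), catalase (40 µg/ml) and glucose (10%). Acid then forms gently in place. Stored mixture is already acidic, and pyranose oxidase will not acidify.
5. Allow three to five hours, monitoring a twin sample until it approaches pH 3.7. This slow descent is what limits distortion.
6. Image near 490 nm at 1–2 kW/cm² when about 20% of the fluorescence remains and flashes are distinct.
7. Rescan the baseline nuclei for volume, focus spacing and focus number, because the shrinkage estimate comes from just one human line. Missing about 10% of foci slightly lengthens apparent spacing.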